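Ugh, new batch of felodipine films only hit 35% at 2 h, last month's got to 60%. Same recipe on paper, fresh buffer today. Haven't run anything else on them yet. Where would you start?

I'd start with the buffer, since it's the one thing you know changed. Run new films and any left from last month side by side, in both today's buffer and a carefully remade lot. If remaking it restores release, you're done. If only the new films lag, it's the batch, though low results from old films could also reflect ageing.

1. Check the surfactant's amount, grade and lot first. Felodipine is barely soluble and essentially unionised, so surfactant matters far more than a small pH error. Potassium salts can precipitate SDS, and temperature and stirring deserve a glance too.
2. Look for crystals under crossed polarisers, confirming by X-ray diffraction or DSC if needed. Slower drying or humid storage can crystallise amorphous felodipine. If so, recast from a fully clear solution, dry promptly and store with desiccant.
3. Weigh and measure a few films, then assay three against a fresh standard. Thicker films release more slowly, while low content only makes them look slow. Correct the casting weight, levelling or mixing accordingly.

Keep samples and standards away from light, as felodipine is photosensitive, and check that the filter type hasn't changed, because some adsorb it. If all that comes back clean, cast a small batch with last month's polymer lot and drying conditions.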